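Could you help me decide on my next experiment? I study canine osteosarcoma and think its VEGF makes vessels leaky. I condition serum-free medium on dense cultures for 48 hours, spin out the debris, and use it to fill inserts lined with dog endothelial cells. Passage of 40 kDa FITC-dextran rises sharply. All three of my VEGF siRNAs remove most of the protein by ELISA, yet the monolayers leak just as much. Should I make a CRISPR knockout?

Find out how strong your medium is before building a knockout. Dense cultures may release enough VEGF and other permeability factors that what remains after silencing still opens the barrier fully.

Start with control medium at full strength, 1:5, 1:20, 1:50 and 1:100, alongside inserts given fresh serum-free medium. Keep diluting if leakage stays maximal. Choose the point where it has just left the plateau but remains far above background. I cannot predict that point for dog cells, so let this pilot decide.

Lock in that dilution for your independent replicates, and prepare control and knockdown media identically in serum-free diluent. Warm them, exchange the medium completely, and read dextran passage (1 mg/mL) after about an hour of treatment. Avoid a long preincubation, which could miss a brief junctional opening.

If a gap appears, try closing it with recombinant VEGF, restored to the level in diluted control medium. Compare with VEGF neutralisation and receptor inhibition too. Publish your full-strength result alongside, since an effect in diluted medium does not prove that tumours need VEGF to cause leakage.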